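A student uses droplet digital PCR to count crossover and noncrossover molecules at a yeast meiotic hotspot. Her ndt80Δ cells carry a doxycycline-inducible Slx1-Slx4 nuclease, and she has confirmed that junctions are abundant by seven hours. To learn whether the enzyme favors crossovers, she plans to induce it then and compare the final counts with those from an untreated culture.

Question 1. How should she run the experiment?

She should let junctions accumulate, halt new breaks by Rec104 anchor-away, and add doxycycline only after background products plateau.

Question 2. Why is her untreated control insufficient?

Arrested cells keep making breaks that yield noncrossovers. The nuclease probably diverts some of their precursors, so subtraction undercounts its noncrossovers and can falsely suggest crossover specificity, however precise the PCR.

Question 3. What should she calculate?

After confirming that shutoff alone keeps both products level, she should divide the rise in crossovers after induction by the rise in noncrossovers. Unbiased cutting gives approximately one.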